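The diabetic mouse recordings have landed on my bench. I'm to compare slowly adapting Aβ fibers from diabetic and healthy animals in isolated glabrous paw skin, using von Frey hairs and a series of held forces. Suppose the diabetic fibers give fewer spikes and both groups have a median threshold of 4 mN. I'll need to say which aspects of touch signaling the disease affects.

I couldn't call threshold normal from that. In this preparation firing can drop while medians tie, and hairs test only a few fixed forces. Support for hidden shifts amounts to limited mouse recordings without a side-by-side test, but a continuous ramp does detect increases in these fibers. I'll ramp a flat 0.8 mm tip from 0 to 100 mN over 10 seconds, logging force at the first spike. I'll report the reduced firing, and write "threshold preserved" only if the confidence interval for the group difference rules out a meaningful change.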